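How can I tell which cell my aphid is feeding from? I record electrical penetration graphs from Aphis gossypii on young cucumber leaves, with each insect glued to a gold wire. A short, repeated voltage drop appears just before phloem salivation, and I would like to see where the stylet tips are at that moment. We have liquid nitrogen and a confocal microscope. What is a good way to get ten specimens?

Best answer: Turn the leaf so that the aphid hangs underneath. When the drop appears, pour liquid nitrogen on the upper face while still recording. Aiming at the aphid seems quicker, but the stream tends to knock it off and pull out the stylets, whereas the blade shields it. Even so, only a third to a half of freezes leave stylets in place, so budget 20 to 30, plus extras for dissection losses. This advice comes from experience with small aphids on thin melon leaves, so check retention in a pilot.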